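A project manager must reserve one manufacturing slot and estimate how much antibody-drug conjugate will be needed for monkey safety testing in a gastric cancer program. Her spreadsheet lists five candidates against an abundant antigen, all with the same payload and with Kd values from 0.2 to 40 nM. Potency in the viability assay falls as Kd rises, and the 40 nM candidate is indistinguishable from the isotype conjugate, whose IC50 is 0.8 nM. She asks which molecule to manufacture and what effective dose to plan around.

Both answers depend on identifying the right lead, so begin with how the spreadsheet's numbers arise.

Cultured cells receive drug through the antigen and also through pinocytosis or free payload. The isotype measures those background routes, and its IC50 marks roughly where they start to conceal targeted killing. Binding equilibrium, ignoring avidity, gives occupancy = C/(C + Kd). At C = 0.8 nM, that is 80% for the tightest candidate and 2% for the weakest. The weakest could therefore match the isotype even if it delivers drug perfectly well once bound.

A tumor adds transport and clearance. Tight binders tend to be captured beside vessels and removed faster through their target, so the culture ranking can reverse. Even a pass/fail comparison with isotype could give the slot to the wrong molecule, with the wrong dose estimate attached. The decision therefore requires these steps.

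1. Retain every well-made conjugate that internalizes and binds cells specifically when titrated well above Kd.
2. Use viability data, with isotype and antigen-negative controls, only to characterize payload sensitivity and background. If animals are limited, keep a range of affinities and epitopes.
3. Run xenografts with equimolar dosing, matched drug loading and an isotype arm.
4. Since generous doses mask differences, descend about threefold at a time until candidates separate. Watch for regrowth over six to seven weeks. This step chiefly determines the lead.
5. Test the explanation with human IgG staining of tumors at 24–72 hours and blood sampling for three weeks or more, since first-week exposure can look identical.
6. Select on durable low-dose control and tolerability.

She should base quantities on that lead's effective exposure, allowing for species scaling and the higher doses used in safety testing. She should also allow for a payload change if monkeys tolerate it poorly. The evidence is too limited to name an ideal Kd, so the xenografts must precede her commitment.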